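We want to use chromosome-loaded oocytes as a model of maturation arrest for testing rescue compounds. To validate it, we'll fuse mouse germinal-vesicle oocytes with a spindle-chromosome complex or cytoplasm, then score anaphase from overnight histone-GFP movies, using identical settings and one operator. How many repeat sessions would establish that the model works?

Every repeat would use a readout that acts on the cells, and a readout can burden one group more than another. A fluorescent signalling sensor in squid symbionts, for example, can disrupt clumping in the strain richest in the signal, possibly because that strain expresses it heavily.

Your chromosome-loaded oocytes may similarly suffer more from filming. The arrest would then be exaggerated in every session, and your eventual hits might merely protect against imaging.

No number of filmed repeats excludes that. Split both groups in each batch into filmed and unfilmed halves, all carrying reporter. Score polar bodies simultaneously and verify segregation with spreads. This is especially urgent if filmed controls lag behind your usual maturation rate. Choose your sample size for the unfilmed comparison, and accept the model only if the arrest holds there.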